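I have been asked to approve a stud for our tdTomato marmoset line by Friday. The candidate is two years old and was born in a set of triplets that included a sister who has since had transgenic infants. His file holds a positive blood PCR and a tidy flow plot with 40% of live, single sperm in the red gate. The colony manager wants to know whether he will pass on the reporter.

Normally I would accept two agreeing tests, but both could mislead. His blood may contain his sister's cells, acquired before birth, and a non-carrier's sperm can fluoresce. That second effect is thinly documented, so his DNA must decide. I will request controlled transgene PCR on sperm and on skin fibroblasts that have been frozen, thawed and regrown for at least five days to deplete blood cells. If both are positive, I will approve him. If neither is, I expect no transmission. Friday's decision will have to wait.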